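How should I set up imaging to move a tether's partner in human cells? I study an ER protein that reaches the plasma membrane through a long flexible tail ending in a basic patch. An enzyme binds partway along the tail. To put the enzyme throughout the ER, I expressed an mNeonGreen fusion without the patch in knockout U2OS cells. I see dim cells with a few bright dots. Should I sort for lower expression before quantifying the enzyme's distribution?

Images like these can arise when a long disordered tail loses one of its attachments. Yeast Ist2 is the precedent. Without its plasma-membrane-binding end, it can mislocalize and appear to aggregate, even from its own promoter. A substitute plasma membrane anchor rescues it, suggesting that the tail needs fixing at both ends. Do not count on sorting to help, because any resulting phenotype could still reflect a shortage of functional protein.

I would work through the following steps.

1. Add a prenylation anchor to your truncation. If peripheral patches return, the loose tail is a likely cause. This also tests whether the native patch is replaceable, but it restores tethering and will not spread the enzyme.

2. For relocation, graft only the enzyme-binding region onto the cytosolic side of a well-behaved ER resident. This is an untested proposal, so pilot several designs and keep the truncation as a comparison.

3. Leave room between the ER and the binding region, since a site hard against the membrane may recruit poorly. Spacers of about 20 to 40 residues are a starting point borrowed from Ist2.

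4. Image every construct beside the full-length protein, with ER and contact-site markers. Stay in knockout cells, because an endogenous copy could mask defects through dimerization. General ER targeting should include the nuclear envelope. Redesign anything that stays faint or dotted across independent lines.

5. Measure enzyme recruitment separately, using a binding-site mutant to define the background. Correct tether localization does not guarantee binding.

6. Assay the enzyme's function independently, with full-length rescue and empty-vector controls.

This reasoning comes from one yeast tether, its aggregation is inferred from microscopy, and other labs' results are mixed. Your protein may behave differently, so use steps 1 and 4 to check before committing to an explanation.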